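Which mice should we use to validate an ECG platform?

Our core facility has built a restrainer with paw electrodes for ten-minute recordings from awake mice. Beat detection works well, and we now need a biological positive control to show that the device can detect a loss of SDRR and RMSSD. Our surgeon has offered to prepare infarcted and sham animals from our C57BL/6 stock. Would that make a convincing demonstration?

Choose the strain by measuring its baseline variability in your restrainer first. C57BL/6 values are usually so low under restraint that infarction hardly moves them, so a good device could appear to fail. Record a few alongside C57BL/6 × 129 F1 hybrids, which should read three to four times higher and can drop by around 60–80% after infarction. Findings are mixed across labs, so confirm that baseline gap before booking surgery. If it holds, use hybrids, allow for a more modest drop, and infarct at least twice the number you need, because about half die.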